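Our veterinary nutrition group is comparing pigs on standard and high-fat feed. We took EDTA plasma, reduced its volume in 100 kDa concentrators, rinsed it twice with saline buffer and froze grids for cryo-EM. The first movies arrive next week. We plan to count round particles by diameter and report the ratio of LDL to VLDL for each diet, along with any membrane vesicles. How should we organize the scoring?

A cryo-EM image superimposes everything through the ice, including the immunoglobulins, fibrinogen and leftover albumin in your rinsed concentrate. That texture conceals LDL more than VLDL, so your ratio would be biased low.

Score filled 30–80 nm spheres as VLDL, note the occasional small bilayered vesicle, and mark 18–25 nm objects as putative only. Size exclusion on a 35 nm column removes the texture but loses LDL, so compare LDL after density ultracentrifugation instead.

The evidence is qualitative and from pooled healthy plasma. Check yours by imaging equal amounts of purified LDL in buffer and in concentrate.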